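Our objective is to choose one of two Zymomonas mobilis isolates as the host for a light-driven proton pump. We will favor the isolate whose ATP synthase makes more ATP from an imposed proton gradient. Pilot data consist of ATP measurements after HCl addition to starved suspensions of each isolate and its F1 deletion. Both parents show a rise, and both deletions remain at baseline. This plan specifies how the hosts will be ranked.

The ranking will depend first on whether each starved mutant can make ATP from glucose. Removing F1 can also impair substrate-level ATP production, so the pilot subtraction could favor an isolate whose rise comes largely from other routes. FO deletions can use glucose normally and still gain ATP after acid. Evidence for these effects is sparse, so each background will be tested separately.

**Strains.** Each isolate will be represented by its parent, an F1 deletion and an FO deletion. Because the species is polyploid, we will verify complete loss of the wild-type alleles. Cultures will be equally aerated near pH 6, as the mutants need oxygen and tolerate acid poorly.

**Treatments.** Starvation will last about three hours at 30 °C in 100 mM potassium phosphate (pH 6.9) plus 2 mM magnesium sulfate. Each batch will be moved to 10 mM phosphate and divided among mock, 5 mM glucose and acid arms, with HCl titrated to a fall of 3.5 units.

**Response.** We will tabulate ATP per biomass and fold change. R(t) will be the absolute change from time zero in a pulsed arm minus the corresponding mock change.

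**Eligibility.** Glucose arms will be examined before acid arms. A mutant responding far more weakly than its parent will be excluded as background, regardless of its viability or how flat its acid trace is.

**Ranking.** Hosts will be provisionally ordered by R(parent) − R(eligible mutant) after acid. Residual mutant rises will be listed as unexplained. If either isolate lacks an eligible mutant, this assay will not decide the choice.

**Supporting assay.** We will measure ATP hydrolysis in washed membranes from all strains, and in parental membranes exposed to 100 µM DCCD for 30 minutes. This can reveal active F1 in an FO deletion, without demonstrating synthesis.

Performance during growth will require separate measurements in the chosen host.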